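The standard Listeria typing PCR is meant to tell you an isolate's serotype from a few bands. But some strains have gained or lost marker genes, and give the 1/2b pattern while belonging to other serotypes. Run it again and you get the same wrong answer. You need serology or genome comparison.

Immunologists meet something similar when they count mouse innate lymphoid cells with a Rorc reporter. T cells also light up, and those with little surface receptor escape exclusion, so you need another marker, CD5, to find them. The biology differs, but each time, a signature thought to have one owner has several.

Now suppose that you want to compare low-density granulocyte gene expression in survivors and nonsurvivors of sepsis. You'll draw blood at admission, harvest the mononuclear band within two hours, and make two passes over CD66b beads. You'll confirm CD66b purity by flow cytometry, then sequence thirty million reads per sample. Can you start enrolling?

Notice that every step establishing identity asks the same question. Whatever fools it once can fool it again, so your second pass and your purity check are like repeating that PCR.

And in septic blood, something can fool it. Alongside CD66b-high granulocytes, the beads can bring down monocytic cells that are CD66b-low, CD14-positive and CD15-negative. Both count as pure. If nonsurvivors happen to have more of them, you could announce a neutrophil signature of death that really comes from monocytes.

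We have too little evidence to assume a proportion, so first add CD14, your equivalent of CD5. Plot it against CD66b for every patient, before and after selection, keeping monocytes in your scatter gate. Report both populations. And since your question is about granulocytes, sort the CD66b-high, CD14-negative cells for sequencing.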